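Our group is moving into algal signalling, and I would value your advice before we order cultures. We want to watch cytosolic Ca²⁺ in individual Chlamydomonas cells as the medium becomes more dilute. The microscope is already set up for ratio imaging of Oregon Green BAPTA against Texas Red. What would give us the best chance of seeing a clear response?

Order a wild type with an intact cell wall. Wall-less mutants sound more sensitive, and for salt they can be, but dilution tends to leave them quiet while triggering around half to two-thirds of walled cells. That difference is not firmly established, so test any mutant beside your wild type.

Next, make the drop sudden and nearly complete, using deionized water supplemented with 50 µM CaCl₂.

Finally, set detection at 1.03 times the baseline ratio, sustained for two frames, and validate it on resting cells. Most genuine spikes never reach 10%.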